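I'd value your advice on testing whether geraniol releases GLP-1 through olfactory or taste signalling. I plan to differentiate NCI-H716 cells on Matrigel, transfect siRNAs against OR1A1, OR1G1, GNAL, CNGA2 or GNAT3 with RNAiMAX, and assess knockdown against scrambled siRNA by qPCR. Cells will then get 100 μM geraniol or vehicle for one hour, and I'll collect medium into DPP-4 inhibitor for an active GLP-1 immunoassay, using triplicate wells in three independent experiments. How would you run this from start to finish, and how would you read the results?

Your cells need to be differentiated, depleted of the target protein and still able to secrete when geraniol arrives. Over the preceding days they attach to Matrigel and take up lipid and siRNA, which could weaken secretion generally. Scrambled siRNA covers the shared stress, and broad failure is unlikely to be peculiar to four olfactory siRNAs. Still, GNAL and CNGA2 touch cAMP and calcium signalling, so an independent stimulus is a worthwhile check.

On assay day, these loosely attached cells experience washing, cooling and fluid shear, which can dislodge them or release GLP-1. Gentle, matched handling should keep that small. At lysis there is a more consequential trap: the receptors have intronless coding regions and probably scarce transcripts, so genomic DNA could hide successful knockdown.

I would differentiate for about 48 hours, transfect, and assay 48 to 72 hours later, confirming the timing in a pilot. Measure knockdown in parallel wells that day, using DNase-treated RNA and no-reverse-transcriptase controls, and aim for roughly 70% or better. Wash gently with warm, calcium-containing buffer, let the cells settle, then add fresh geraniol or matched vehicle for an hour, sealing wells to limit vapour transfer. Include PMA for each siRNA, and denatonium to check that GNAT3 knockdown blunts a taste response. Collect into cold DPP-4 inhibitor, spin out cells and freeze the supernatant.

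Compare geraniol with vehicle within each siRNA, then compare that response with scrambled, which must itself show a clear rise. Loss after GNAL, CNGA2 and either or both receptor knockdowns, with basal and PMA release preserved and no effect of GNAT3, supports olfactory signalling. The reverse supports taste signalling, and reductions in both suggest shared involvement. Partial receptor effects may reflect redundancy, so try the double knockdown. Confirm hits with a second siRNA, and treat a negative as informative only where knockdown worked.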